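A band on a Western blot can stay equally dark while a drug strips phosphate from the protein. This happens when the antibody recognizes both doubly and singly phosphorylated forms: one falls, the other rises, and the cells seem drug resistant. Any measurement that adds together differently behaving fractions risks understating a change in one of them.

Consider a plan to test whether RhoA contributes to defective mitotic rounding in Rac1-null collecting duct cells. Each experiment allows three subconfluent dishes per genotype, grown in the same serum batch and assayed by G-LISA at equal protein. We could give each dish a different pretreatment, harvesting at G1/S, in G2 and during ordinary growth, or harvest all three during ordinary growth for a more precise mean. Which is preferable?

An ordinary lysate adds cell-cycle phases together much as the antibody adds protein forms. No opposing change is required, since normal cells simply outnumber the affected ones. Triplicate dishes would give a precise estimate of a diluted difference, lending confidence to the false conclusion that RhoA is unaffected.

Choose the first design. In these cells, Rac1 loss raises RhoA activity in G2, while early S and asynchronous cultures look normal. Use a double 2 mM thymidine block for G1/S and about 9 µM RO-3306 for 16–20 hours for G2. Lyse on ice when the blocks end, and confirm that G2 samples have high cyclin B1 and low phospho-histone H3. Obtain precision by repeating the whole experiment at least three times, comparing genotypes within each condition.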